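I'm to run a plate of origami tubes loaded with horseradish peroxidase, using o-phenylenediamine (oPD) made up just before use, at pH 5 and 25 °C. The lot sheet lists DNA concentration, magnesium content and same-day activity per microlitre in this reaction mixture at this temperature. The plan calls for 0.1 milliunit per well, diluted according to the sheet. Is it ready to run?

The usual fear is that oPD browns on standing, but ours will be fresh.

What makes me pause is dosing an enzyme that comes inside something else. That goes wrong when a count of carriers is converted into activity using the free enzyme's rate, since vacancies and possibly confinement alter the yield. Labs get mixed results, for untested reasons. Open tubes of unknown occupancy can be fivefold slower with oPD at pH 5, and worse with tetramethylbenzidine, while well-loaded closed cages can be 9–10 times faster with ABTS at pH 7.5. Anyone dosing by DNA absorbance should check against free conjugate.

My dose, however, is in activity units, for this lot under these conditions. Empty tubes and any change in turnover are already included. I'll divide 0.1 milliunit by the listed activity per microlitre, dilute to a convenient pipetting volume, and run the plate as written.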